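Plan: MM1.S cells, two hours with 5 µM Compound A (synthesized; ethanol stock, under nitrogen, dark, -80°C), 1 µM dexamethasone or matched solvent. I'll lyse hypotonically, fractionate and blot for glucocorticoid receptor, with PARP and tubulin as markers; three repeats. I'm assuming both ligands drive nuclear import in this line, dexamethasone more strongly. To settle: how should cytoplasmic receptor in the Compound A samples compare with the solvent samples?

My first thought is whether the Compound A will still be active. It is an aziridine precursor that decomposes in aqueous solution, and a dead stock would simply look like solvent. But ethanol, nitrogen, darkness and -80°C are appropriate precautions, and most of the stock would have to be lost to erase a response at 5 µM. Some will decay in the medium, but receptor import takes only tens of minutes and I'm harvesting at two hours. Provided the synthesis was verified and the dilution is made just before dosing, I don't think reagent failure is likely.

Next I wonder whether hypotonic lysis could let loosely retained nuclear receptor leak back into the cytoplasmic fraction. PARP wouldn't necessarily reveal that, since it binds chromatin well. Leakage could shrink the difference, but it would have to be nearly complete to abolish it, and ligand-activated receptor generally stays with nuclei reasonably well during a quick, cold, low-salt preparation. I'd keep the washes brief and consistent.

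I also consider whether degradation could mimic import. Two hours is short for substantial receptor loss, and a matching nuclear gain would distinguish the two.

So, given that both ligands drive import, I expect cytoplasmic receptor to be lower with Compound A than with solvent, probably modestly, and lower still with dexamethasone. Normalised to tubulin, the cytoplasmic bands should run solvent, Compound A, dexamethasone from strongest to weakest, with the reverse order in the nuclear fraction normalised to PARP.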